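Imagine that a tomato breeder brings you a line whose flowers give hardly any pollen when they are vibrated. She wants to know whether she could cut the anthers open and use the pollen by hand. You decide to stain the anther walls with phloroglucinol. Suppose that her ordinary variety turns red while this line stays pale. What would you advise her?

Many of you will reason that the wall has no lignin, so the anther stays shut, so good pollen must be waiting inside. But you have observed none of those things. The reagent responds mainly to coniferaldehyde residues, which are just one feature of lignin. In the Arabidopsis mutant cand1-3, the color all but vanishes while lignin autofluorescence stays about normal, probably because the polymer's composition has changed. Those anthers open perfectly well, and most of their grains abort. That does not diagnose a tomato, but it tells us to look.

So take at least three plants of each line. Cut sections from before opening through to the stage when the ordinary variety has fully opened, and stain them with toluidine blue. An early sample alone could miss later pollen loss. Then put whole anthers in Alexander stain. Green, collapsed grains mean abortion, and if the anther also stays closed, you have two defects. Purple grains in a closed anther point to trapped pollen.

Recommend cutting the anthers open only when you find that last pattern and the grains germinate.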